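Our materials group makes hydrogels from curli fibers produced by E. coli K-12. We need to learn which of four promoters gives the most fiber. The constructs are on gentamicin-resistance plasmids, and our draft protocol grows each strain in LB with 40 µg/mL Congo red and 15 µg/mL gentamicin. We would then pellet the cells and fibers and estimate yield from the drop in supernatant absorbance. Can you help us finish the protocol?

What stands out is that gentamicin shares a tube with Congo red. It can precipitate the dye, and you would record that precipitate as curli. An antibiotic-matched blank is no dependable remedy, because the cultures may precipitate a different amount and less dissolved dye remains to measure.

Grow selective starters, pellet them, and resuspend in plain LB. Inoculate the four strains and an empty-vector control at OD600 0.05 into dye medium lacking gentamicin. Incubate sterile dye medium and undyed cultures alongside, also without the drug. Centrifuge everything for five minutes at 14,000 × g and measure at 490 nm against LB. Calculate percent bound as 100 × [1 − (sample − undyed culture)/sterile dye medium], adjusting for biomass if growth varies.

Plate dispersed final cultures with and without gentamicin, and shorten the incubation if plasmid loss is substantial or uneven.

The evidence for precipitation is qualitative, and its extent at your dose is uncertain. To check, incubate and spin sterile dye medium with and without gentamicin, looking for a red pellet or lower absorbance.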